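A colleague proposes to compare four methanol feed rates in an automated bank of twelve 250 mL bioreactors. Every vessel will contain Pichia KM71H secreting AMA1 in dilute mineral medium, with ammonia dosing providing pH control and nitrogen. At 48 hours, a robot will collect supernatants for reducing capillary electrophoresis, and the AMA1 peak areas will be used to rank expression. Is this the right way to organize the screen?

Program the robot to sample every few hours in a pilot, and measure ammonium as well as AMA1. Proteolysis can strike suddenly in these cultures and leave no product at all. A capillary instrument is as blind to that history as a gel, so a feed rate that gave excellent expression could rank last at 48 hours.

Treat a peak that grows and then disappears as degradation. Nitrogen shortage becomes a stronger explanation if ammonium is exhausted first, and a weaker one if it stays plentiful.

If peaks vanish, pause the ranking and assign vessels at an affected feed rate to three starting media: unchanged, with 5 g/L ammonium chloride, and with 5.5 g/L sodium chloride. Ammonium chloride is the first thing to try, though it is not a proven cure by itself. Require the loss to repeat in the unchanged medium. Then read protection by ammonium chloride only as implicating ammonium, by both as a probable salt effect, and by neither as suggesting another cause.

Keep the supplement if more intact AMA1 survives, and then rank the feeds from their full curves.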